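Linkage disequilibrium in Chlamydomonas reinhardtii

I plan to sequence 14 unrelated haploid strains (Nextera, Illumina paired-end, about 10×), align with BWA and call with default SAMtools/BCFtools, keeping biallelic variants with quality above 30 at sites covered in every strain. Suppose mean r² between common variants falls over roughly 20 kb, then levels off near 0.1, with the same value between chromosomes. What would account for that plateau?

Variants on different chromosomes have no physical linkage, so a plateau at the same value is a background level. Because r² cannot be negative, chance associations never average to zero. For independent sites in n haploid genomes, the expected value is about 1/(n − 1), which is 0.077 for 14 strains.

Could the quality cutoff of 30 contribute? Haploid calls at 10× are generally reliable, and random errors mostly produce singletons, which are excluded when you use common variants. Scattered miscalls would slightly weaken real associations, while losing some true variants would leave fewer pairs without altering the chance expectation. The cutoff therefore does not explain the plateau.

That leaves roughly 0.02 above chance, which mild population structure could supply. Shuffling strain labels independently for each chromosome will give you the baseline for comparison.

The plateau is mainly the sampling floor from having only 14 genomes, with at most a small real excess. The decay over the first 20 kb is the signal of linkage being broken down by recombination.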